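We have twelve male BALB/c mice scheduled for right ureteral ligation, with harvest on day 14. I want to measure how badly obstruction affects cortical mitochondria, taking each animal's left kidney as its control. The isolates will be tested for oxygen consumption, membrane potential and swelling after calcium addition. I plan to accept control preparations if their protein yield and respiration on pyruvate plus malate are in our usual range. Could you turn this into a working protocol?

What stands out is that both of your acceptance checks look normal in a contralateral kidney whose mitochondria are impaired. On succinate, expect your left-kidney preparations to show about half the ADP-stimulated respiration and ADP-induced depolarization of shams. Since right − left = (right − sham) − (left − sham), your design would shrink the effect and could hide it.

1. Add sham-operated males of the same strain, and harvest their right kidneys on day 14. This change matters most, because without it you cannot distinguish two healthy kidneys from two affected ones.

2. Prepare cortical mitochondria identically from sham, contralateral and obstructed kidneys, and keep them as three groups throughout.

3. Measure ADP-stimulated respiration on succinate plus rotenone as well as on pyruvate plus malate. The succinate run reveals the deficit your checks would miss.

4. Record the depolarization after adding ADP on succinate along with the steady potential, which looks normal contralaterally.

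5. Measure swelling at equal protein concentration, and report absolute absorbance at 520 nm, starting before calcium goes in. Both sides may begin similarly low, although the evidence for that is limited. Your raw readings against sham will show whether they do, whereas normalizing to the first reading would erase the gap.

6. For each endpoint, estimate obstructed minus sham and contralateral minus sham with confidence intervals. Include any histology, because the contralateral tissue has more tubular apoptosis, proliferation and lipid peroxidation too. Let the left kidney stand in only where its interval excludes a change you would care about.

7. Describe the functional results as properties of isolated mitochondria. The cause of the defect is unknown, and circulating signals and poorer survival during isolation are only possibilities.

Put the shams on the surgery schedule now, and make them the reference for your main result.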